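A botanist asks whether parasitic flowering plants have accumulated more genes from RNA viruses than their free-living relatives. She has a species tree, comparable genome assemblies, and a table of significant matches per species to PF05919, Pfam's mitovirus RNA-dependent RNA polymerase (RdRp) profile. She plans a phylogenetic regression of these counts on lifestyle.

Question 1. What might her counts actually measure?

They may combine viral RdRps with maturases and other reverse transcriptase (RT) relatives, which the profile's source alignment has included. Even strong matches are ambiguous.

Question 2. How could that affect the regression?

Differences in RT abundance could create or conceal a lifestyle effect.

Question 3. What should she do before fitting it?

She should divide the source alignment into RdRp and RT clades using a tree and known members, build a profile from each, and recount only proteins with clearly higher bit scores against RdRp.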